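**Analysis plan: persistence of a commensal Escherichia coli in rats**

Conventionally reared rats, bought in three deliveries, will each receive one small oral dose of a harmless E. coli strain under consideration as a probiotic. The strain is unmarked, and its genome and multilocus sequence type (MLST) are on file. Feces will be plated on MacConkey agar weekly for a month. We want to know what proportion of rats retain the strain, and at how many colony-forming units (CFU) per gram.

**Endpoint.** A rat will count as colonized only when its isolates match our stock at a finer resolution than MLST. Rats can arrive with their own E. coli, and distinct strains can share all the housekeeping alleles that MLST reads. If such a resident keeps our strain out, species identification and MLST will score the failure as a success.

**Baseline.** We will culture feces from all three deliveries before dosing and freeze several isolates from each positive rat. A negative delivery will not clear the others.

**Housing.** Cages containing carriers will be kept and analyzed separately. Each delivery will supply vehicle-dosed controls, housed in their own cages, because screening can miss carriage.

**Strain assignment.** We will compare the genomes of baseline isolates with that of the stock and choose a strain-specific PCR target. The assay must detect the stock and none of the residents. If no target qualifies, we will assign recovered colonies by whole-genome comparison.

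**Sampling depth.** Testing n random colonies misses a strain at frequency f with probability (1 − f)^n. We will test 14 per sample, which detects a 20% minority about 95% of the time. A negative result will therefore leave rarer persistence possible.

**Estimates.** We will report the proportion of rats with the confirmed strain. Its burden will be total E. coli CFU per gram multiplied by the fraction of tested colonies that match.

**Checks.** Controls should remain free of our strain, and initially negative controls should remain culture-negative. Mismatches clustered by cage or delivery will suggest prior carriage. Failure in carriers will not be taken to show that the dose would fail in noncarriers.

**Limits.** These safeguards are reasoned from incidental observations of Staphylococcus aureus in mice and have not been validated as a protocol. Our baseline isolates will show whether residents of matching sequence type are detectable in these rats.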